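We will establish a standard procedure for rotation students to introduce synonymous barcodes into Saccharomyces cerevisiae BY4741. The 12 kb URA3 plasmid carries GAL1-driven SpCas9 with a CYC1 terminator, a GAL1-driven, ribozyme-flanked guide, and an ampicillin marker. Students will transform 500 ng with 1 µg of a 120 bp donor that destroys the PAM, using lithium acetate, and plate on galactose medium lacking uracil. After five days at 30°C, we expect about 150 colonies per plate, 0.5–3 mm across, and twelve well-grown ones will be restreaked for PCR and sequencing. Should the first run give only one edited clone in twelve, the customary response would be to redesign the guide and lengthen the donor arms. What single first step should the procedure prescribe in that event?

One edited clone in twelve could reflect a poor guide, but it does show that this guide and donor can produce the edit. A 120 bp donor leaves arms of roughly 50 bp, normally ample in yeast, and destroying the PAM should prevent recutting. BY4741 can grow on galactose and induce GAL1, and its ura3 deletion makes the selection clean. None of these facts points strongly to a redesign.

The more telling detail is that the twelve clones are not a random sample. Colonies range from 0.5 to 3 mm, and only well-grown ones are picked. Because cells go straight onto galactose, Cas9 is induced while the colony is being founded. A cell that is cut must arrest and repair, and it may carry a continuing burden from Cas9 expression. A cell whose plasmid cannot cut avoids the arrest while remaining Ura positive, so it can make a larger colony.

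This plasmid also offers a plausible route to such escape. It carries the GAL1 promoter twice, and if the copies are in the same orientation, recombination between them could delete Cas9 or the guide while retaining URA3. Choosing large colonies may thus enrich for unedited cells. That is an inference, since crowding and respiratory defects also affect colony size, but it means that one in twelve cannot yet be taken as the editing rate of the plate.

The alternatives make different predictions. If picking is responsible, the small colonies should be edited much more often than the large ones. If cutting or donor repair is poor throughout, both classes should be mostly unedited. Distinguishing them takes one more round of restreaking and genotyping, with no new construct or transformation.

The procedure should therefore prescribe returning to the same plates and restreaking twelve small colonies, about 0.5 to 1 mm across, for PCR and sequencing before anything is redesigned. Confidence is high that this is the right first step, and moderate that the small colonies will supply the missing edits.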